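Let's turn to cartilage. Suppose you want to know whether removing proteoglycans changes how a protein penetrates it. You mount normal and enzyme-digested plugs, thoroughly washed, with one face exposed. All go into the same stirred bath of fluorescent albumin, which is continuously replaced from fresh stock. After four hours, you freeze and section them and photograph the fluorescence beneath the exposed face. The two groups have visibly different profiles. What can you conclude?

Whenever you compare gradients, ask whether the tissues had the same supply throughout. Had we implanted a little soaked bead in each plug, I would be cautious. One tissue can deplete its bead faster than another, and a late picture then mixes the behaviour of the tissue with the decline of the source. We would have to measure the bead edges and find earlier times when they still matched.

But look at where this albumin comes from. Every plug faces the same stirred, constantly renewed solution. Neither group can run down a supply of its own. So we go ahead with the ordinary endpoint analysis.

First, photograph all sections with the same settings, avoiding saturation. Mark the exposed face and average the intensity in strips parallel to it, say 10 µm deep, continuing inward until you reach background or the end of the plug.

Second, subtract the signal from corresponding plugs that never met the label. You want both normal and digested blanks, because cartilage has its own fluorescence and digestion might change it.

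Third, put everything on one scale, using the mean outermost strip of the normal plugs. If you scaled each plug to its own maximum, you would erase differences in uptake.

Fourth, calculate the area under each curve and describe how the curve falls with depth. Check the residuals of whichever decay model you fit, since a shape that works around a bead need not work beneath a flat surface.

Finally, compare areas and decay parameters between groups, with confidence intervals and with independent plugs as your replicates.

If those differ, you may conclude that digestion changed how much albumin the cartilage took up, or how deeply it penetrated, in four hours. You haven't shown that the profiles have stopped changing, but you have answered the question you asked.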